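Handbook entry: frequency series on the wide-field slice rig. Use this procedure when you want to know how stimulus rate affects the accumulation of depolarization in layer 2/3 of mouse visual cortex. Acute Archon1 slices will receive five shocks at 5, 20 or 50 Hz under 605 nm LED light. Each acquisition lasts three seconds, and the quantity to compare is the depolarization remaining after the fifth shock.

1. Acquire two shock-free sweeps with the trains' field, light and duration. Archon1 slices can fade 4–5% in three seconds, as they do on at least one similar rig, and laser-based single-cell specifications may not predict this.
2. Log the first sweep's initial brightness and its absolute and percentage decline, so that rigs can be compared.
3. Subtract it from each train, because slower trains finish further down the sloping baseline.
4. Process the second sweep identically to estimate leftover error.
5. Accept frequency differences that greatly exceed this error, and verify the rest electrically.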